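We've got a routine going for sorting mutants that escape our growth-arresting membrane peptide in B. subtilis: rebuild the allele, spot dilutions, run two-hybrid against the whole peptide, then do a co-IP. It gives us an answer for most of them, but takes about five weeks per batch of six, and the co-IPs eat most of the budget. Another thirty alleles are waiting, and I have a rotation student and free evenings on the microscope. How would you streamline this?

I'd use microscopy as the main sorting step and reserve co-IP for one or two representatives per class. This works if a tagged peptide localises in a target-dependent way, so establish that first. I'd drop routine two-hybrid against the whole peptide, because its signal can look unchanged even when a mutant no longer recruits the peptide in Bacillus.

1. Spend two weeks piloting an inducible fluorescent peptide in wild type and about six alleles you have already classified, including binders and nonbinders. Check that the fusion is intact and still arrests growth, and that its localisation agrees with your co-IPs.

2. Meanwhile, group the thirty alleles by gene and position on a predicted structure. Set aside duplicates and mutations in the peptide's expression cassette, and start with one or two per cluster. For a cluster in one transmembrane helix, suspect lost recruitment first.

3. Have the student rebuild these in parallel at the native locus, in one recipient carrying the fusion and an independent marker for its site. Keep this step, since it protects you from second-site suppressors, and save two sequenced clones of each.

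4. Replace routine spotting with 96-well growth curves at zero and about five inducer concentrations. This separates partial from full resistance and reveals sick alleles.

5. Image six to eight strains per evening on agarose pads, with wild type and a known nonbinder each time. Use low induction, image before arrest distorts the cells, and measure enrichment in about 100 cells on each of two days.

6. Sort the results. Delocalised peptide at intact sites suggests lost binding or lost target, which a blot will distinguish. Retained localisation suggests binding without inhibition, or a bypass. Dim cells need an expression check. If the target is a division protein, short uninduced cells suggest hyperactivity.

7. Run co-IPs together at the end, on representatives and ambiguous cases.

For a cheap binding check, repeat the two-hybrid with just a stable segment that localises by itself, if there is one, alongside the whole peptide. It needn't arrest growth, and may expose a defect the whole peptide hides. Include any earlier alleles called binders on two-hybrid alone. If localisation proves uninformative, use two-hybrid in plates as the sorter instead, with lower induction and truncated peptides validated against your known alleles.

Allow roughly eight to ten weeks, against twenty-five now. Code the strains so that the student scores them blind.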